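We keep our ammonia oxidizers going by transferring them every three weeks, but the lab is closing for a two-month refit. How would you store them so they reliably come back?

I would keep live cultures in the dark at 4 °C and freeze a backup at −80 °C, both outside the building being refitted. Most ammonia-oxidizing bacteria tolerate two months of starvation well, whereas recovery from freezing varies by strain.

1. Grow fresh cultures until they have used about half to two thirds of their ammonium. Keep the pH around 7.5 to 7.8 for neutrophilic strains, because nitrite becomes much more toxic as the medium acidifies.
2. For the fridge, transfer 10 to 20% into fresh buffered medium with your usual ammonium concentration. Once nitrite starts rising, refrigerate three bottles per strain, with plenty of headspace and wrapped in foil. They won't need feeding.
3. For the freezer, harvest 50 to 100 mL by centrifugation, at about 8,000 g for 20 minutes, and resuspend in 5 mL of fresh medium with 5% DMSO. The pellet may be barely visible. Freeze 1 mL portions at about 1 °C per minute in a cooling container.
4. Revive refrigerated cultures with a 10 to 20% inoculum at their usual temperature. Thaw frozen vials quickly at about 30 °C, wash out the DMSO because it can inhibit ammonia oxidation, and start them in just 5 to 10 mL.
5. Incubate in the dark with about 1 to 2 mM ammonium and little or no shaking at first. Follow nitrite twice weekly, plus nitrate for mixed enrichments. A lag of one to three weeks is unsurprising, so allow six before giving up.

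If time permits, test a frozen vial before the closure. Keep the stored originals until the revived cultures have passed two transfers and, for pure strains, a contamination check.

For ammonia-oxidizing archaea, or any strain that has been hard to revive, ask another lab to continue your transfers, which would only mean two or three rounds. Keep a spare in the dark at room temperature too, since some tolerate that better than cold.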